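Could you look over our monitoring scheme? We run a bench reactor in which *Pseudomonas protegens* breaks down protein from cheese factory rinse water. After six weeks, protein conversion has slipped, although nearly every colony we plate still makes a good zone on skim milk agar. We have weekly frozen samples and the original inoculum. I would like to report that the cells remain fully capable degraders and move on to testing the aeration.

Those zones cannot support that conclusion yet, because they mainly show the initial cutting of protein. In casein-evolved *P. aeruginosa*, rpoS mutants make ordinary zones while living off an aminopeptidase secreted by others, and can approach one cell in four. Whether your species does this needs testing.

First, grow early and late isolates individually in sterile feed, including plenty with good zones. Compare their 24-hour increases in viable count with that of the inoculum. This matters most, because it directly tests self-sufficiency.

Alongside that, patch them onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as the only nitrogen source, at your usual temperature. Failure to grow flags RpoS loss in PAO1. Evidence is limited even there, so trust it only if your ancestor grows and a known rpoS mutant of your strain fails. Sequence rpoS in some isolates of each kind.

Finally, mix marked poor growers 1:99 with a closely matched, self-sufficient isolate. If their share rises, they are behaving as cheaters. That interpretation holds only if growth in your feed requires extracellular protein digestion.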